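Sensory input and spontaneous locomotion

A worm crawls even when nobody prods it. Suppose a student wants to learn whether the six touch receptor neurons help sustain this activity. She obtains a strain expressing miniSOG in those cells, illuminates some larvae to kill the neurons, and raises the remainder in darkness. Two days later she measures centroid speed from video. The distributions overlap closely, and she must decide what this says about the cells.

Her comparison measures only what illumination adds. Touch neuron expression of miniSOG can itself impair crawling, and two impaired groups may look identical however many animals are filmed. The essential control is therefore an animal without the transgene.

Begin with conditions in which slowing is visible. Use hermaphrodites on food, since touch-insensitive mutants are much less lethargic off food and their males remain active. Exclude vibration, stray light, and temperature changes. Start with 30 minutes of settling and 15 of recording.

Measure mean speed in dark carriers (A), illuminated carriers (B), dark noncarriers (C), and illuminated noncarriers (D), all of matched background. Include a mec-4 loss-of-function mutant as a positive control. Estimate three contrasts, with confidence intervals that account for plate and day:

- The transgene effect is A − C.
- The light effect is D − C.
- The added ablation effect is (B − A) − (D − C).

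Read A − C first. Touch testing is no substitute, because sluggish worms may still respond to most touches. If dark carriers are slow, a null ablation effect cannot establish that the neurons are unnecessary. Nor does the slowness prove their involvement, as the insertion or background might cause it. Turn to independent or lower-expression lines. If both carrier groups resemble noncarriers and the mutant is slow, the null is informative.

Finally, confirm by reversible silencing. Express the anion channelrhodopsin ACR1 in the neurons, supply retinal, and compare activating green light (about 520 nm) with red light (630 nm). Include controls without retinal and without expression, and examine this strain's baseline too.

Touch neurons do promote crawling under suitable conditions, but the dark miniSOG defect is less certain. Findings are mixed across laboratories, and its mechanism, size, and frequency are unsettled, so assess each strain yourself. Where neither transgene nor light alone alters speed, the sibling comparison is valid.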